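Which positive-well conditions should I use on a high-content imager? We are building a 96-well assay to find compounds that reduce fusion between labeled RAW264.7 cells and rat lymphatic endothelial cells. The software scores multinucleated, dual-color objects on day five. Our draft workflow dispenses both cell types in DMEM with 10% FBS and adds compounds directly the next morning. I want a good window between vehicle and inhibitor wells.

Add a medium exchange before dosing. With 10% FBS present, even vehicle wells will sit near the floor, leaving inhibitors almost nothing to reduce. Seed overnight in 5% FBS, rinse three times with calcium- and magnesium-free DPBS, then deliver compounds in serum-free, low-glucose DMEM supplemented with 1% BSA. Withhold serum for all five days, which should raise dual-color counts by around an order of magnitude. Confirm that window in your format against 10% FBS wells, and track viability, because dying cells and their engulfment can distort the score.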